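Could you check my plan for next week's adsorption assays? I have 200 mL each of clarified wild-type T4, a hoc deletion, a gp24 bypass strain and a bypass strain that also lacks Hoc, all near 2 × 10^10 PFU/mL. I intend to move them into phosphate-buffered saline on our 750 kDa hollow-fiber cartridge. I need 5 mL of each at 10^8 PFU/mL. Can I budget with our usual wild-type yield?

That yield could be far too optimistic for the strain lacking both gp24 and Hoc. The membrane retains it, but it can lose infectivity even at low pressure, although Hoc matters little for heat or pH tolerance.

Exchange that strain by size exclusion. Equilibrate a gravity Sepharose 4B column in your saline, load a small portion and collect the void-volume peak. Your lysate is 200 times stronger than you need, so concentration should be unnecessary. Keep both bypass strains cool and near neutral pH.

Before committing any mutant to the cartridge, pilot an aliquot beside wild type at your intended pressure, flow and number of pump passes. Hold unpumped aliquots in saline equally long. Titer the input, exchanged material, concentrate, permeate and controls in replicate that day, then calculate recovery = (output titer × output volume)/(input titer × input volume).

Scale up only when repeated pilots deliver enough infectious phage, and retiter before the assays. The evidence is too limited to supply a safe pressure or expected loss, so budget from your own recoveries.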